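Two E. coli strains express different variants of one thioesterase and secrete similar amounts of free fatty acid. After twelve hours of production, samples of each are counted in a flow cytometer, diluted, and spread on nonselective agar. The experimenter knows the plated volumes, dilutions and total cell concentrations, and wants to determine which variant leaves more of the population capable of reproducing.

Most people would count both sets of plates the next morning, assuming that equal incubation makes a fair comparison. Consider, however, how a count arises.

A plate receives M cells, where M = cells/mL × mL plated × fractional dilution. A fraction s can eventually form colonies. Stressed cells resume growth after varying waits, so only a fraction F(t) of those colonies is visible at time t. The expected count is N(t) = M × s × F(t).

For strains A and B, the apparent survival ratio is therefore (sA/sB) × (FA(t)/FB(t)). The second factor measures recovery speed, and neither equal timing nor replication cancels it. If A survived twice as well but had only a quarter of B's visible fraction, it would appear to survive half as well.

That factor disappears as both F values approach one. Accordingly, after overnight growth at 37°C, hold the plates at room temperature without letting them dry, and recount daily. Budget five days or more, a thinly supported starting estimate, and finish when neither strain has gained colonies for two days. Then calculate s = final N/M, and state each plateau time separately.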